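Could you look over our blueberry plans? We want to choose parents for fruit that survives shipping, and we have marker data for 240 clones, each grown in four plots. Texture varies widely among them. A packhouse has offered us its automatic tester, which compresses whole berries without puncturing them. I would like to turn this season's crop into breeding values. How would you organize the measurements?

Borrow the tester, but let it prove itself. Strawberry compression readings can carry far less genetic signal than tissue-specific hand ratings. Whether that extends to blueberries needs checking.

1. Calibrate your staff together on two 1–9 scales: fragile to strong skin, judged by rubbing, and soft to firm flesh, judged by squeezing.
2. Machine-test freshly picked berries, then rate them.
3. Model the ratings separately as your principal traits, since a single reading may blur the tissues.
4. Switch to the machine alone only if its heritability and held-out prediction accuracy match those of the ratings.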